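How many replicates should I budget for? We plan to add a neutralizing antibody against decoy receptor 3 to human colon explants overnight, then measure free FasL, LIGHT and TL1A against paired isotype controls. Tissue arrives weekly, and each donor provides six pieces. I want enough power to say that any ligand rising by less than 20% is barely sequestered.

Your calculation treats a small response as evidence of a small pool, across three different targets. But the response also scales with how effectively each target is released. Replication shrinks random error and leaves that bias intact.

If your antibody left LIGHT bound, say, more donors would only make you more confident in wrongly dismissing it. I don't know that yours is selective. The precedent is narrow and unexplained: an antibody that frees VEGF-A, but not detectably PlGF-2, from immobilized FLT-1.

It does mean that neutralizing antibodies can release ligands unequally despite overlapping sites, so schedule a plate test before booking tissue. Preload coated receptor with each ligand separately, starting at 2 ng/ml for two hours. Follow with six hours of titrated antibody or isotype at constant ligand, and compare retention. Then calculate donor numbers from pilot variance for the displaced ligands only, remembering that clearance can also hide a rise. Budget direct complex measurements for the rest.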